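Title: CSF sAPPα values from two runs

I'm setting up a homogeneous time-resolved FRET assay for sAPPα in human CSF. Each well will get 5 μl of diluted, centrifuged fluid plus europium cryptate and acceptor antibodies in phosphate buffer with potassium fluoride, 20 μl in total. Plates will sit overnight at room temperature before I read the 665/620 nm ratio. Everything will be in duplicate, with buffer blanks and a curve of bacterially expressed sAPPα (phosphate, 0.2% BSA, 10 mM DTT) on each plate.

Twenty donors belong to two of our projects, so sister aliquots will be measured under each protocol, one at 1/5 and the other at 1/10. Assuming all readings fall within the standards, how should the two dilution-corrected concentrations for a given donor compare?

Dilution correction works provided each sAPPα molecule gives the same response at both dilutions. Since nothing is washed away, it is worth asking whether other CSF components could alter binding or fluorescence more in the stronger sample.

Your 5 μl is diluted another fourfold in the well, so you are comparing 5% CSF with 2.5%. CSF is a nearly colourless salt solution containing roughly 0.4 mg/ml protein, which becomes only about 20 or 10 μg/ml. That is very little material to interfere with an antibody, and the buffer sets the pH in both cases. Fluoride also protects the cryptate from quenching, delayed reading rejects short-lived background fluorescence, and the 665/620 ratio largely compensates for optical differences. Overnight incubation should bring both dilutions near equilibrium.

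The 1/5 wells should therefore give about twice the interpolated concentration of the 1/10 wells. After multiplying by five and ten, each donor's two values should agree within normal between-run variation, roughly 10–15%, with the twenty pairs scattered around the line of identity.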